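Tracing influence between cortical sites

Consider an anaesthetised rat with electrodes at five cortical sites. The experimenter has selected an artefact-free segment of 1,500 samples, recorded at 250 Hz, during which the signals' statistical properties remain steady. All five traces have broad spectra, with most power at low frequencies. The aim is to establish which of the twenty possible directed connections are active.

Estimate this network with both a linear and a nonlinear measure. A linear analysis alone is unsafe because a few nonlinear couplings can generate false connections across the whole network. The likely reason is that the model borrows other channels to stand in for inputs it cannot represent. Phase shuffling removes those relationships as well, so the false connections pass significance testing.

Begin with partial directed coherence (PDC). Fit a multivariate autoregression, selecting its order by the Bayesian information criterion. With coefficient matrices A_m and sampling rate fs, define A(f) = I − Σ_m A_m exp(−2πifm/fs). PDC from j to i equals |A_ij(f)|²/Σ_k|A_kj(f)|². Assess each connection against 100 or more phase-randomised surrogates.

Next compute partial mutual information on mixed embedding (PMIME), allowing lags that span all plausible delays. For each target, repeatedly add the lagged variable supplying the most conditional mutual information about its future, estimated by nearest neighbours, until the gain is insignificant. Writing MI for mutual information, a driver scores MI(future; its selected lags | other selected lags)/MI(future; all selected lags). Any nonzero score is a connection.

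The decisive step is comparing densities and edges. When PDC is much denser and strongly disagrees, suspect nonlinearity and distrust its entire network, including the parts that seem linear. PMIME is preferable for nonlinear or chaotic dynamics, while PDC remains suitable for linear stochastic ones.

Before concluding, consider whether coupling is restricted to frequency bands. PMIME can then perform poorly, whereas PDC copes relatively well if the coupling is linear. Both may miss slow links. Coupling that is both nonlinear and band-limited should be reported as unresolved.

The evidence is limited and mixed, no density threshold is established, and real networks can be dense. Therefore simulate known networks with your record length and spectra, using linear, quadratic and band-limited couplings. Tally every edge over about 100 realisations. Absent edges should appear at about the significance level or below.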